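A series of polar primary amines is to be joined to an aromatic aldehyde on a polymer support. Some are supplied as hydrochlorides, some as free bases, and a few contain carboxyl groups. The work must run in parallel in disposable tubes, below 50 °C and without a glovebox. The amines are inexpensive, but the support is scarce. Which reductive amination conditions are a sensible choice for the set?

I would use sodium cyanoborohydride in 3:1 DMF/methanol with 1% acetic acid, which tolerates moisture, salts and carboxyl groups. Shake the resin with 10 equivalents of amine at about 0.3 M for an hour, add 10 equivalents of reductant, and leave overnight at room temperature. Excess amine suppresses double alkylation.

- Hydrochlorides can go in directly, with equimolar DIPEA if sluggish.
- Free bases need roughly one extra equivalent of acetic acid per amine.
- Poorly soluble amino acids can be predissolved in a little water, or replaced with esters. Aliphatic omega-amino acids dissolve in acetic acid, so try 20 equivalents in 3:2 acetic acid/methanol over plenty of 3 Å sieves (37 °C, 18 hours), removing the sieves before adding 30 equivalents of reductant. This suits indole resin but needs checking on others.

Vent the tubes in a hood and segregate cyanide waste. Sodium triacetoxyborohydride in DMF avoids cyanide and suits the readily soluble amines. Try your least soluble amine on 5 mg of resin first, checking aldehyde consumption with dinitrophenylhydrazine.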